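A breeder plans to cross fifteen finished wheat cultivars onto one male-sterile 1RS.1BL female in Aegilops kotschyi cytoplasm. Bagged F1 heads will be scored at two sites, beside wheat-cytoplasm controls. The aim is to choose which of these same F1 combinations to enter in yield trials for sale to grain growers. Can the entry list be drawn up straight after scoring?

Candidates are being rejected on one generation's phenotype. That can mislead when the failure of a whole genotype is blamed on a single gene. Indeed, a wheat whose F1 is almost sterile may carry a normal Rf(multi), giving about 2 seeds per spikelet after backcrossing at the same dose. The effect is unexplained, and a verdict on the allele has to await that backcross.

Here, however, the thing being judged is the F1 itself, which is what growers would sow. Some rejected fathers may well carry good restorers, but fertility in their backcross descendants would put no grain in this hybrid's ears. The plan already measures each intended combination directly.

No additional generation is needed. Draw up the list after scoring, discard the poorly fertile combinations, and advance those with adequate seed set at both sites.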